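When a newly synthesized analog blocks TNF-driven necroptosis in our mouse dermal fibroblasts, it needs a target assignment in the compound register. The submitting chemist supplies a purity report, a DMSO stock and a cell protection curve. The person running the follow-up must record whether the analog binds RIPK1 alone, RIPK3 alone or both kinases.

1. Start with purified recombinant mouse kinase domains. A cellular thermal shift assay (CETSA) seems quicker, but GSK′872 produces no detectable shift of endogenous RIPK3 despite binding the isolated domain. Without a responding control, dual inhibitors can be registered as RIPK1-selective.

2. Heat each domain with SYPRO Orange from 25 to 80 °C at 1 °C per minute. Compare melting midpoints with vehicle across threefold analog dilutions from 30 µM. Require a RIPK3 shift from 30 µM GSK′872 to validate the plate.

3. Confirm by ATP-site competition or ADP detection, because dye assays can give artifacts. For ADP detection, 1 µM GSK′872 marks complete RIPK3 inhibition.

4. Check cellular RIPK1 by CETSA, where Nec-1s works as a control. Dose at 20 µM for one hour, then heat for three minutes across 44–52 °C.

5. Register each kinase that is shifted and inhibited. Enter RIPK3 as probably unbound only when both purified assays are negative and their controls responded.

6. Flag any analog that reproducibly shifts cellular RIPK3. Evidence on other ligands is sparse, and it could become our CETSA control.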